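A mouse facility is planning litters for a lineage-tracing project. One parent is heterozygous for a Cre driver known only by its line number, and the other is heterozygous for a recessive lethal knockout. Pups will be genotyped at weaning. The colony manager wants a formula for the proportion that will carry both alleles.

Locate the Cre insertion and pilot the cross before assuming one quarter. Four genotypes are conceived equally often. If three survive normally and double carriers have relative viability v, their share at weaning is v/(3 + v). Full complementation gives one quarter, but an insertion that disables the knockout's gene gives about zero.

Flies illustrate the danger. The driver 109-30-Gal4 lies within *sickie* and fails to complement lethal sick^NP0608. With both parents over CyO, balancer homozygotes die and the formula becomes v/(2 + v), so the anticipated third falls to essentially nothing.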